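Anyone who grows yeast would assume that a steadier pH means a happier culture. Yet citrate-phosphate buffer, even at moderate strength, can keep cells at neutral pH waiting a long time before they grow. Nobody knows why, and the delay is easily blamed on the pH itself.

Plant microscopists have a similar difficulty. The salty washes that suit one family of cell-wall antibodies can leave others labelling faintly, probably by loosening their grip, so that a plentiful target looks scarce. The chemistry may be quite different, but in each case something added in bulk to keep conditions right changes the outcome.

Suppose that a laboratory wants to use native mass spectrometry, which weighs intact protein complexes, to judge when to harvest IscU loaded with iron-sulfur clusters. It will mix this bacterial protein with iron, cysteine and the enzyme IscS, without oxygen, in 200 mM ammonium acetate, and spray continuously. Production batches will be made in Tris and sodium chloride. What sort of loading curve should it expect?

Here too, a supporting ingredient vastly outnumbers the working molecules, and at such odds even a feeble interaction can hold a process back. The spray buffer is also the reaction medium, so acetate surrounds the enzyme as citrate-phosphate surrounds the yeast. As with the faint stain, an effect of the solution could be blamed on the specimen: expect a sluggish curve, however sharp the spectra, and a harvest time later than the production batches need.

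Ammonium acetate inhibits cluster assembly by IscS, possibly by competing for iron or for the enzyme's cysteine site. Whereas the microscopist lowers the salt, the remedy here is a different salt: deoxygenated 200 mM ammonium formate at pH 8.0. Even formate slows assembly somewhat. Before spraying, follow the reaction by absorbance at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Compare the initial slopes, and take the harvest time from the Tris curve.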